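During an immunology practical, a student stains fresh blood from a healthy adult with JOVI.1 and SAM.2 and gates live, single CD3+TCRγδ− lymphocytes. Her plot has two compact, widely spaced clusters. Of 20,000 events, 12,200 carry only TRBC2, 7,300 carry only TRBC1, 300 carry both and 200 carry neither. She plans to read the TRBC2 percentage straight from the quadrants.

**1. When would reading the quadrants give too low an answer?**

It would do so if weak staining left TRBC2+ cells among the negatives, as can happen with SAM.2. Those cells would swell the double-negative quadrant, and normalizing to single positives would not remove the bias.

**2. Is that happening here?**

No. Just 200 of 20,000 cells, or 1%, lack both signals, which is normal for well-stained healthy blood. With the clusters clearly apart, there is no sizable pool of missed cells. This clone performs differently in different laboratories, so anyone adopting it should make the same check on several healthy donors.

**3. What should she report?**

She should proceed as planned: 100 × 12,200 / 20,000 gives 61% TRBC2-only cells, with another 1.5% positive for both chains. The TRBC1-negative fraction, 62%, agrees. She has no reason to substitute that estimate, which is a fallback for healthy cells with two clean TRBC1 peaks. A working dual stain is preferable, particularly when the blood comes from a patient.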